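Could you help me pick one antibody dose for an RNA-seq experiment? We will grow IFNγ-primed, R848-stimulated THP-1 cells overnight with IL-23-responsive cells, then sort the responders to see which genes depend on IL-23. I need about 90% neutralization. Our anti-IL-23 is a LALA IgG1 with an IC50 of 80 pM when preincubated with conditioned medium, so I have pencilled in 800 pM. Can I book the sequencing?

Your IL-23 will be secreted continuously beside the responders, which appears to make it harder to neutralize than premixed cytokine. Wild-type IgG1 offsets this by anchoring to CD64 on the producers and stays near its soluble IC50. LALA cannot, so expect a roughly tenfold rise, making 800 pM only half-blocking.

Plan on an IC50 of 0.4-1.6 nM. With a Hill slope of one, 90% inhibition takes nine times that, about 4-15 nM. The evidence behind this estimate is narrow, so titrate down from 150 nM in your co-culture and choose the dose before booking.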